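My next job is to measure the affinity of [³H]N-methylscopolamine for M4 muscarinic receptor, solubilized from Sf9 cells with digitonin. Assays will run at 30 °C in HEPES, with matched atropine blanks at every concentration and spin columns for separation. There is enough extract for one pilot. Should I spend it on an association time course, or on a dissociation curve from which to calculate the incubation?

Nonspecific binding in detergent is the obvious nuisance, but the matched blanks will let me subtract it.

The real difference is that one pilot watches the system settle, while the other calculates settling from a single process. Any slower rearrangement of the sites can escape that calculation, and the signal will then still be moving at the supposed endpoint.

M2 receptor prepared in the same way gives me reason to be wary. Its dissociation can be single-exponential, yet binding of this ligand peaks around 20 minutes and drops to a level that is constant between 9 and 21 hours. The sites apparently relax toward lower affinity, and the assay needs about 15 hours. I don't know that M4 does this. If it does, five half-lives could leave me with too much binding and a flattering Kd, and I might dismiss the later fall as denaturation.

So I'll do the association pilot and make it long. I'll use concentrations below, near and above the expected Kd, with frequent samples in the first hour and more at 3, 6, 9, 15 and 21 hours. If binding rises and stays put, a short incubation will serve. If it falls, I'll fit the curve with its final level free, since a stable remainder favors redistribution and unending loss suggests inactivation. The working incubation must fall within an observed plateau at all three concentrations.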